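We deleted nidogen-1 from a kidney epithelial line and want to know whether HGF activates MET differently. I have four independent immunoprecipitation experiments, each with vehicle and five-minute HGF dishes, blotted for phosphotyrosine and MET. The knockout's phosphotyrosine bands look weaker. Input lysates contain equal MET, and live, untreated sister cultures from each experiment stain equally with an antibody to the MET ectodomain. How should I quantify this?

Divide the phosphotyrosine signal by the precipitated MET signal in each lane, using exposures within the linear range. Subtract the matching vehicle ratio wherever it is detectable. That ordinary phospho/total value is the right basis for your comparison.

The ratio can mislead when removing a matrix protein alters the share of receptor on the cell surface, because the precipitate also contains internal receptor that ligand cannot reach. Your live-cell staining measures the accessible pool before stimulation, and it matches between lines, as does total MET. The surface fractions are therefore equal. Adjusting for them would just divide by one, so you need no further labeling experiment.

Express the knockout value relative to wild type within each experiment. Plot all four ratios, and calculate their mean and confidence interval on a log scale. If the decrease holds, report reduced HGF-induced MET phosphorylation, and include the staining and input blots to show that receptor availability was comparable. Restoring nidogen-1 would then test whether the decrease is due to the deletion.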